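A rule built from one class of objects describes newcomers as though they belonged to it. In certain molecular shuttles, a ring's arrival at a site moves that site's methyl NMR signal upfield. Attach a porphyrin to the ring and the signal goes downfield, probably because a folded contact breaks. Judged by the old rule, a real movement appears not to have happened.

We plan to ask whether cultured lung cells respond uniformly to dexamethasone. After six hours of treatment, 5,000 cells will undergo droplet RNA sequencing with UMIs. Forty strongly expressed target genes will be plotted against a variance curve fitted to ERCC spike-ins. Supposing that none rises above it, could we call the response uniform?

This is again a negative verdict reached by a standard from other molecules, so it may reflect their properties more than the subject's. Spike-ins match the ordinary shuttles, and the target genes match the modified one. The likeness is only logical, and here the error is one of size, with no reversal. Spike-ins can be much noisier than endogenous genes, from an unknown cause, so substantial differences among cells could fit beneath their curve.

Uniformity would therefore remain unproven. Set the spike-ins aside and calculate a Poisson baseline, which can describe endogenous technical noise almost exactly once droplet totals are included. For gene counts k and endogenous totals N across n cells, find M = Σk/ΣN and V = ΣN(k/N − M)²/(n − 1). As laboratories have had mixed results, verify that droplets of a single RNA solution give V ≈ M. Then test the targets against Poisson simulations, asking also whether V/M exceeds about 1 + 0.01μ, where μ is the mean count.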